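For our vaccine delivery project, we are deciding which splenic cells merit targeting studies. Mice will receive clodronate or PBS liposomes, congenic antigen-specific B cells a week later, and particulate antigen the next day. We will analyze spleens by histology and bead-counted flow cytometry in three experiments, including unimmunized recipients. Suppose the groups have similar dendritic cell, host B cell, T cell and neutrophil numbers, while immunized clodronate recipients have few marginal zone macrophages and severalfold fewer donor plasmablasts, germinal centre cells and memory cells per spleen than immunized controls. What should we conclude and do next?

We would have good evidence that clodronate treatment weakens the donor response. Bead counts rule out a mere shift in proportions, unimmunized recipients show baseline donor persistence, and PBS liposomes control for giving lipid. Direct killing of donor cells is unlikely because they arrive a week later and free clodronate clears quickly. Similar dendritic cell, lymphocyte and neutrophil numbers argue against general splenic damage.

Can we assign the effect to marginal zone macrophages, though? Clodronate liposomes also kill CD169-positive metallophilic macrophages and red pulp macrophages, and neither is among the populations shown to be normal. At day eight, red pulp macrophages may be recovering, but metallophils are probably still scarce. They border the follicles and can capture particles and relay antigen to B cells, so their loss could produce exactly this result. Normal total B cell numbers could also conceal a loss of marginal zone B cells, which shuttle antigen into follicles. We therefore risk designing a carrier for a cell whose absence was incidental.

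Repeating the same schedule would not separate these explanations, and CD169-driven ablation would probably remove both macrophage populations at the marginal zone. Their recovery offers a better handle, since red pulp macrophages generally return first, metallophils next and marginal zone macrophages last, although the timing in our mice is uncertain.

For now, we conclude that a clodronate-sensitive splenic compartment supports the response. Before choosing a target, we will repeat transfer and immunization at roughly one, four and eight weeks after liposomes, with matched controls, staining spleens at immunization for SIGN-R1, MARCO, CD169, F4/80 and marginal zone B cells. If the response stays low once the other populations are back and recovers with marginal zone macrophages, we target them. Earlier recovery would direct us to the cells that returned with it.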